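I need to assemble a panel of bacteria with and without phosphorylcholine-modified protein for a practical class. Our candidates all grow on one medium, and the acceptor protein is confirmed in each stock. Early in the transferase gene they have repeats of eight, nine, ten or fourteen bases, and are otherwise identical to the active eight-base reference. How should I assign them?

You might fear that some lack the acceptor, but you have already covered that.

The harder matter is that your information concerns only the first stage of making a product. Clearing one stage says little about harder ones, so it exaggerates success. Cholesterol can carry hormone-deficient fly larvae through one moult, probably using residual enzyme activity, without restoring development. Likewise, fourteen bases let translation finish, but add two residues, so your positive set could contain negatives.

In-frame alleles can be inactive: in one such transferase, even one extra glycine abolishes detectable modification. Predict eight ON and nine and ten OFF, and keep fourteen off the panel as unresolved. To place it, blot denatured samples from several independent isolates beside eight- and nine-base controls, recheck their tracts, and accept it as positive only if the modification is consistently present.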